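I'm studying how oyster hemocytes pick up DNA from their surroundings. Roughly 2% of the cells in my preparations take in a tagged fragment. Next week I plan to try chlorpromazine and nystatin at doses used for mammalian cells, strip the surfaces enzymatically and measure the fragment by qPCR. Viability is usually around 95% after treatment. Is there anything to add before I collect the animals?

Add a membrane integrity titration, because 95% viability is not good enough here. Your drugs can inhibit only 2% of the hemocytes but can injure all of them, and stripping does not reliably remove DNA that leaks in.

Expect a treated/control ratio near r + kd/f. Here r is the share of true uptake left, f is the competent fraction, d is the newly permeable fraction, and k is DNA per permeable cell relative to a competent one. At equal loading, 4% leakage would double your signal even with endocytosis abolished.

Confirm f by confocal imaging of stripped cells. Across doses, add an impermeant dye alongside the fragment to get d, and compare probe brightness for k. Aim for kd/f well under your expected decrease. Mammalian doses offer no assurance, since even two mammalian lines can react oppositely.

Widen the panel, including cytochalasin D, and trust a route only after independent drugs repeatedly reduce internal DNA. This check rests on reasoning, so see whether sorting out dye-positive hemocytes removes any increase.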